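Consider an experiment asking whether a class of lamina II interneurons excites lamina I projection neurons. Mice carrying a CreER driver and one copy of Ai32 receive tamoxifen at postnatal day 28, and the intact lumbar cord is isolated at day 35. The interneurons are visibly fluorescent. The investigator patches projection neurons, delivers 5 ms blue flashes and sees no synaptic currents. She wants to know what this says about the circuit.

A flash reveals a connection only if it activates the presynaptic cell, and photocurrent keeps growing for weeks after recombination. A rough guide is I (pA) = 9 × days − 53, giving 10 pA at one week, too little for spiking, and about 140 pA at three. This rests on one juvenile-induced line under about 1.3 mW/mm² and applies only from days 7 to 24. These interneurons, although fluorescent, probably never fired.

Move tamoxifen to postnatal day 14, keeping the recording age. Patch labelled cells, measure peak current at −70 mV during 500 ms of light, and plot it against days since induction to confirm the wait.

Next, measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Even with constitutive expression, Nts-Cre cells in intact cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices follow 10 Hz, for reasons still untested. Once spiking is verified, repeat the mapping with ten 5 ms pulses at 0.1 Hz.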